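A vaccine researcher would naturally assume that a monkey with no detectable challenge virus was never infected. But some such animals carry immune memory of a protein that only that virus makes. They probably controlled an infection during the months before their tissues were collected. More generally, finding nothing at the end leaves open what happened along the way.

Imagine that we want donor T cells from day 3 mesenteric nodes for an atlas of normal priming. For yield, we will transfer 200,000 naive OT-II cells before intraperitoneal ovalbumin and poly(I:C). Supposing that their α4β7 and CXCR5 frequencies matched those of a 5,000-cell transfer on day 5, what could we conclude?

Notice that the reassurance comes later than the moment we care about, and a passing disturbance can be over by then. The day 5 match corresponds to the negative virus test, in logic if not in mechanism. Trusting it would give our atlas too many gut-homing cells.

We could conclude only that these markers agree on day 5. On day 3, large transfers increase the α4β7+ fraction, although competition for dendritic cells would suggest a decrease. The reason is unknown, and CXCR5 frequency isn't detectably affected. So titrate 5,000, 50,000 and 200,000 cells on both days, and take the smallest workable dose. If that is large, include 5,000-cell nodes and label the early phenotype as dose-dependent.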